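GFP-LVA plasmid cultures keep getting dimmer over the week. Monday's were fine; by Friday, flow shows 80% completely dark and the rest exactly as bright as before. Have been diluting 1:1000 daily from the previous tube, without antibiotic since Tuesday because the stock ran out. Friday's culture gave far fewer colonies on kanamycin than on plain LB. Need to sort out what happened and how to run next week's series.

Your cultures have almost certainly been taken over by cells that lost the plasmid. Each 1:1000 dilution allows about ten generations, so plasmid-free cells have had roughly thirty since Tuesday to outgrow the ones making GFP. The low kanamycin count points directly to this, and the unchanged bright population argues against a general problem with the medium, LVA degradation or cytometer.

Compare the counts you already have: about 20% as many colonies on kanamycin as on LB would account for all the dark cells. If the fraction is well above that, some may also carry a mutated reporter. To check, grow about ten colonies from the kanamycin plate and run them on the cytometer, then sequence the plasmid from any dark ones.

For next week:

1. Get fresh kanamycin before starting. Make a 50 mg/mL stock in water, filter sterilise it and freeze spare aliquots at −20 °C.
2. Streak the original glycerol stock on kanamycin and start three cultures from separate colonies, checking that each is bright. Don't rescue Friday's tube, since its survivors have also been under selection for lower expression.
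3. Use 50 µg/mL kanamycin in every passage. If the promoter is inducible, passage without inducer and induce only the samples you measure.
4. Unless you need a continuous lineage, start each day's culture from a fresh overnight off that plate, which limits the time for mutants to spread.
5. Measure at the same OD each day, around 0.3 to 0.5, and promptly after sampling, because GFP-LVA signal changes quickly with growth state. Include a nonfluorescent control, and record both the percentage positive and their median brightness.
6. Plate with and without kanamycin midweek and on Friday. The counts should be similar.

If dark cells accumulate even with selection, the reporter is too costly, and a weaker promoter, lower-copy vector or chromosomal insertion is the next step. At single copy, LVA can degrade the smaller supply of GFP too fast to leave a signal. This varies between constructs, so try the slower ASV tag alongside it and check both against an untagged version.

Treat this week's data after Tuesday as compromised, particularly any bulk fluorescence readings.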